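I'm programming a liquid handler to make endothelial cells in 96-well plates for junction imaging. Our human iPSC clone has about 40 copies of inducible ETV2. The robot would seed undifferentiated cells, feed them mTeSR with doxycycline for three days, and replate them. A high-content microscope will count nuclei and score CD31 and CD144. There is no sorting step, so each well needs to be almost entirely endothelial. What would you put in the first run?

Give the robot three induction reservoirs, holding mTeSR, unsupplemented DMEM/F12, and DMEM/F12 with insulin. Staying in mTeSR is convenient, but with direct induction of a high-copy clone it can leave something like a fifth of the cells nonendothelial, and those will interrupt the junctions you want to image. Unsupplemented DMEM/F12 gives cleaner cultures, and putting insulin into it reduces purity. Experience across laboratories is mixed, which is why your first plate should test this.

Dispense cells onto Matrigel at one density between 100,000 and 300,000 per cm², aiming for nearly full coverage the next day. Then give three days of each medium with 1 µg/mL doxycycline. Fix some wells of each on day 3, and have the software divide the double-positive count both by total nuclei and by cells dispensed.

Don't let the script reject wells just for thinning, since cell loss is expected. Replate the unfixed wells on collagen IV in hECSR to regain numbers.

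Program unsupplemented DMEM/F12 as the default if it raises purity and still fills your imaging plates. Failing that, retain mTeSR.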